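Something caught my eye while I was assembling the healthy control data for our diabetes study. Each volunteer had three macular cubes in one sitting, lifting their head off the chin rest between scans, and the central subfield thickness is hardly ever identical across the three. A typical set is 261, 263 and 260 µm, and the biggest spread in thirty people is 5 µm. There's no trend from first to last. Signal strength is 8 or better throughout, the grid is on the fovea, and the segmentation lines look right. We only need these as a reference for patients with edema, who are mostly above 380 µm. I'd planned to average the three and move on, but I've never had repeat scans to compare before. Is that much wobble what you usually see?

Yes, that is normal, and your plan to average the three is right. Central subfield thickness on spectral domain OCT usually repeats within a few microns in healthy eyes, so a worst spread of 5 µm across thirty people is good data. Each time someone repositions, the scan samples slightly different tissue and the boundaries land slightly differently. You've already checked the things that matter, and the variation is tiny beside the roughly 120 µm gap to your patients.

Use one mean per person, so your sample size is thirty, and report the group mean and standard deviation. If the patients have only one scan each, averaging the controls makes no practical difference to the comparison.

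The repeats also give you a useful line for your methods. Calculate the variance of each person's three readings, average those variances and take the square root to get the within-subject standard deviation. Multiplying by 2.77 gives the repeatability coefficient. Label it as a figure for healthy eyes, since eyes with edema vary more between scans.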